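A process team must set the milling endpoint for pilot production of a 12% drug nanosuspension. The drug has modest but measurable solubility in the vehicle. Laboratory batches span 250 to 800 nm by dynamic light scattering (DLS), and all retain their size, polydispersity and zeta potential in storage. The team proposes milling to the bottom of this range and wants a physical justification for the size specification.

Begin with the effect of milling on solubility. A particle of radius r has solubility

S/S₀ = exp(2γV/rRT),

where S₀ is bulk solubility, γ interfacial energy, V molar volume, R the gas constant and T absolute temperature. For small exponents, the excess is S − S₀ ≈ 2γVS₀/rRT.

Halving the radius therefore roughly doubles the excess available to feed large crystals. Appreciable solubility makes this transfer faster, and warming generally raises both solubility and diffusion. Very insoluble drugs may change far more slowly.

Now consider the measurement. A needle measuring 10 × 1 × 1 µm contains as much drug as about 700 spheres of 300 nm diameter. If 1% of the drug becomes such needles, there is only one per 70,000 nanoparticles. They can settle or escape sampling, leaving DLS steady. Zeta potential and redispersibility concern aggregation and caking, so neither excludes them.

It follows that the endpoint must rest on direct observation.

1. Inspect fresh, redispersed, undiluted batches by optical microscopy at 200× and 500×, photographing a fixed number of fields before slides dry.
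2. Count batches with needles longer than 2 µm as initial failures, and omit them from the storage analysis.
3. Seal the others, hold them for ten days at room temperature and 40 °C, and inspect again. For parallel DLS, dilute with drug-saturated solution filtered at 0.1 µm.
4. Reject every batch with needles. If all fail, try gentler milling and more steric polymer.
5. With enough of both outcomes, fit ln[p/(1−p)] = a + bd for each condition, with needle probability p and initial diameter d. Negative b means finer is riskier. Setting p = 0.5 gives d = −a/b, which needs an uncertainty interval and marks even odds of failure.
6. Take the endpoint from needle-free batches, confirming it on independent preparations and in the final vehicle.

The derivation predicts a direction, and experimental support is limited. The specification may need a lower size limit, but batches still require inspection and shelf life needs longer testing.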